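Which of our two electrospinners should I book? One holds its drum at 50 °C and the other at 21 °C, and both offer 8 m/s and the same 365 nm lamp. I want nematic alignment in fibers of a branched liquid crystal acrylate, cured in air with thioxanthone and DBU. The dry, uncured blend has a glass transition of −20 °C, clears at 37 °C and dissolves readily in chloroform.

You need a reaction to lock in order before it fades, and in such cases heat can help the locking more than the fading. With soft acrylates like yours, a 50 °C drum can improve both fiber shape and alignment, probably through earlier gelation.

However, that requires the material to remain liquid crystalline while it cures. Yours clears at 37 °C, so on the warmer drum it would be isotropic, and a quicker cure would be crosslinking a disordered liquid. At 21 °C it stays within its ordered range. Book the 21 °C machine and collect in the ordinary way.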